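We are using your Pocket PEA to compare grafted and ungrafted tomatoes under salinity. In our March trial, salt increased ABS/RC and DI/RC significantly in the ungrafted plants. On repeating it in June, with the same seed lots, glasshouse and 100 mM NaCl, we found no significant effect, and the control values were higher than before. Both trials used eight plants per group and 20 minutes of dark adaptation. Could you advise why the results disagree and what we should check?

The likeliest explanation is the season. A hotter, brighter June glasshouse can raise ABS/RC and DI/RC in the controls, masking a salt effect. Compare the climate logs and control traces: lower Fv/Fm suggests photoinhibition, while an extra rise near 0.3 ms suggests heat damage. Twenty minutes of darkness may not clear the effects of a bright morning, so measure the same plants before dawn and at midday. Recovery overnight points to measurement timing, while persistent signs of damage call for shading and cooling.

Next, check that the Pocket PEA's light intensity setting matched and that the optics are clean, because a stronger flash raises both parameters. Paler or differently aged leaves can do the same. Also compare root zone EC, plant age and days under salt, since the same feed can produce different stress.

If the higher controls remain unexplained, brighter growth light may have reduced energy sharing between PSII units (connectivity), which raises both calculated fluxes even in healthy leaves. Overlay the control traces normalised from 50 to 300 µs: a less sigmoidal rise in June would fit this, without proving it.

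The trials may also disagree less than they seem to. With eight plants per group, a real effect can easily miss significance once. Compare effect sizes with confidence intervals, and test the salt by trial interaction in a combined analysis.

For a repeat, I would use 12 to 15 randomised plants per group and average two readings on the youngest fully expanded leaf, before dawn, at 3,500 µmol. Leaf sodium and shoot dry weight will show whether grafting helps even if fluorescence changes little.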